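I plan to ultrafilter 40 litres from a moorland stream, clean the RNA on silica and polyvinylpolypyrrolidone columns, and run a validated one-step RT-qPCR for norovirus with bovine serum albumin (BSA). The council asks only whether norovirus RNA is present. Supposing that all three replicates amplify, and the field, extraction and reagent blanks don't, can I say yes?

You can. Your plan does resemble those in which material collected along with a target muffles its signal. In mass spectrometry, for instance, detergents and polymers that survive desalting probably keep some peptides from being detected.

In stream concentrates, humic substances can pass both columns and delay amplification. BSA alone may barely help, which is why people seeking counts or trustworthy negatives also try T4 gene 32 protein at 25 ng/µL. Its benefit varies among laboratories, so they must check it with spiked extracts.

To mislead you, however, the interference would have to erase a detection or distort a number that you needed. Your extract may well be inhibited, but inhibition cannot create norovirus signal, and your question has no number in it. Run the assay as planned, and report that result as norovirus RNA detected.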